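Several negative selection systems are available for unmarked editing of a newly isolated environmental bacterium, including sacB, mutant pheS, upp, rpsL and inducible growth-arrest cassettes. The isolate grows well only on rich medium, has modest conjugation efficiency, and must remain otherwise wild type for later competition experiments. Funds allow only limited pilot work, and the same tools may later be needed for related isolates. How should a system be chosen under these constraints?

I would start with mutant pheS on a mobilizable suicide vector. It needs no prior host mutation and often transfers between relatives. Standard upp and rpsL selections require altered backgrounds, which could confound your competitions.

Let one small pilot decide:

1. Check that the parent tolerates 4-chlorophenylalanine on your rich medium, trying about 5, 10 and 20 mM. Phenylalanine in the medium competes with it, so killing must be tested there.
2. Use a strongly expressed pheS from the isolate or a close relative, preferably the more sensitive double-substitution version. Recode it to limit recombination with the native gene.
3. Integrate it at a dispensable locus and plate three integrants with and without selection. Freeze them, so that troubleshooting needs no further matings.
4. Look for at least a thousandfold drop in counts, then confirm that most of about 24 survivors have lost the vector.

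If the isolate is Gram-negative and lacks its own levansucrase, test sacB alongside, using 5 to 10% sucrose and low salt if tolerated. It is cheap, and I would keep it if it performs equally well.

Inducible growth arrest is the fallback if both fail, since promoters often need tuning for each isolate. A cassette that works in one species can fail outright in a close relative, and a single repressor residue can make the difference. If you need one, budget for comparing two or three sequenced variants at the intended locus in each isolate.

Before competitions, sequence the final strains and keep a wild-type revertant from the same integrant as a control.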